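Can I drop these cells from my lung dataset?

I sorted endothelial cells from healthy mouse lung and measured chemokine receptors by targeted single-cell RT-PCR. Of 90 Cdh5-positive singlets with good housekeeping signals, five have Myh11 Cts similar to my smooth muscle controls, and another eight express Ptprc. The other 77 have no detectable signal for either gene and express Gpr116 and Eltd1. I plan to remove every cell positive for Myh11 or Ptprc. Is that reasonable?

Data like yours come from preamplifying chosen transcripts in sorted cells, which reveals both stray cells and trace RNA. In muscle-rich tissue such as aorta, this can leave all endothelial cells weakly positive for Myh11. Exclusion then has to depend on its level relative to smooth muscle.

Your remaining 77 cells have no detectable Myh11, so that background is absent. The five positives match muscle controls, as contaminants or doublets would. Go ahead and remove them along with the eight Ptprc-positive cells, then analyze receptors in the rest.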